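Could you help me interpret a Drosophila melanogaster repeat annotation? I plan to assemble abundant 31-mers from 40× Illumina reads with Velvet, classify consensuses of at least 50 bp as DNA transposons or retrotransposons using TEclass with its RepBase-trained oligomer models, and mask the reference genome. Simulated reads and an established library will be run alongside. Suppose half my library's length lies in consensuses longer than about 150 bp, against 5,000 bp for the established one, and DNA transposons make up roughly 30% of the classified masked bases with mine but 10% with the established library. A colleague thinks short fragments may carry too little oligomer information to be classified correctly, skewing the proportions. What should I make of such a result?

Your colleague's concern fits the size of this discrepancy. TEclass relies on oligomer frequencies, and a 150 bp consensus supplies only about 150 observations across 256 possible tetramers. Half your library's length is in pieces shorter still. These give noisy profiles, and local composition may be unlike that of the whole element. A 5,000 bp consensus gives much firmer evidence, so the two libraries do not share this handicap.

The errors would not cancel, because retrotransposons dominate Drosophila's transposon content. As a rough illustration, if the true split is 10:90 and a quarter of each class is mislabelled, the apparent DNA transposon share becomes 7.5% plus 22.5%, or 30%. Satellite fragments forced into either class could add further error. Simulated reads would be assembled into similarly short pieces, so agreement with them would not validate the labels.

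To measure the effect, cut known elements to your library's length distribution, classify the pieces, and compare them with their parent labels. Also check what the established library calls the bases you label as DNA transposons, and whether your 30% falls as you raise the minimum consensus length.

Treat the excess as a probable classification artefact. Your library can still be useful for masking, but take class proportions from the established library or homology-based assignments, and leave short, unmatched consensuses unclassified.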